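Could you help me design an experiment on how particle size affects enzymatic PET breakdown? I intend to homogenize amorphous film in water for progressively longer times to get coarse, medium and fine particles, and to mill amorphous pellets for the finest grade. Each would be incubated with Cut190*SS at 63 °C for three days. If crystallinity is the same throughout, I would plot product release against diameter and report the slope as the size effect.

That slope would credit size alone for differences between samples that may also differ in physical state. Long homogenization in water lowers amorphous film's mobile amorphous fraction and raises its rigid amorphous fraction, with no significant change in crystallinity. Whether this makes the film less degradable isn't established, but your check would miss the extra variable.

Make your grades by sieving a single batch of pellets, frozen in liquid nitrogen before milling. With your enzyme and conditions, powder milled without pre-freezing degrades about half as much as pre-frozen powder from other mills, though surface area could account for that.

Then scan every grade and the intact pellets by differential scanning calorimetry, calibrated for heat capacity. From the first heating, divide the glass-transition step by 0.405 J/(g·K) for the mobile fraction. Subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy and divide by 140 J/g for crystallinity. The remainder of the polymer is rigid amorphous.

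Hydrolyze equal masses and sample before release plateaus. Where the fractions agree, interpret the trend in terms of size, and where they differ, report size and state as changing together.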